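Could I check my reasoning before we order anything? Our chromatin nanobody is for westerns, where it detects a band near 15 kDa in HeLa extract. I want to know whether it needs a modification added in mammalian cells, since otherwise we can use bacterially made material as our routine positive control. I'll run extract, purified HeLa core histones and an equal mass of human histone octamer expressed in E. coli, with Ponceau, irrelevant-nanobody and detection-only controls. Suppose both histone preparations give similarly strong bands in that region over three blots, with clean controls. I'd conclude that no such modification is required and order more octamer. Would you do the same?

A microgram of octamer contains about nine picomoles of particles, or eighteen picomoles of each histone. An equal mass of HeLa core histones contains nearly the same amounts, so your two purified lanes compare like with like, and Ponceau will expose a large loading or transfer error.

What would dependence on a modification look like? The bacterial histones should essentially lack the mammalian marks, whereas the HeLa preparation carries them on anything from a tiny fraction to most of its molecules. A nanobody that required one would give a HeLa band and little or nothing from the octamer. Similar strength is the opposite of that prediction.

Could abundant unmodified protein compensate for weak binding? If a mark were rare, strong binding to a few modified molecules could be obscured by weaker binding to the rest. Saturation could likewise flatten a real difference between lanes. Both would undermine a claim of equal affinity, but you are claiming only that the modification is unnecessary. A reproducible band on unmodified protein under your working conditions still supports that.

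Might the band be mere stickiness? Histones are very basic and concentrated in these lanes, so that deserves a thought. However, the irrelevant nanobody and detection-only controls face the same amount of protein, and clean results argue against general adsorption. A bacterial contaminant is also an unlikely explanation, since it would have to migrate in the same region and happen to match the signal from an independently purified human preparation.

Does it matter that H3, H2A and H2B run close together? You may not learn which one is recognized, but the octamer supplies all of them. The purified HeLa lane also connects the extract band to the histone fraction, and SDS treatment removes differences in assembly before the nanobody sees anything.

Yes, given those results over three blots, I would conclude that no mammalian modification is required for western detection and order more octamer as the routine positive control.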